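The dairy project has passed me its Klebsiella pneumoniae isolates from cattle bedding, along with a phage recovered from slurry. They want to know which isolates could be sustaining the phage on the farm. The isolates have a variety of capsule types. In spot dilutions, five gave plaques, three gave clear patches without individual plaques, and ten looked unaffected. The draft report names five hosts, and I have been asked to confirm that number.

Five is a minimum. In Acinetobacter baumannii, strains that yield no plaques can still produce phage in broth. Klebsiella also has variable capsules, so the same may apply, but that is an extrapolation, and in Salmonella lawns can look more susceptible than broth. I'll test our thirteen doubtful isolates directly. Turbidity won't decide it, since replication need not slow growth.

The key is to read everything on one of the five plaquing isolates. Each doubtful overnight culture goes 1:100 into 6 ml LB with about 10^4 PFU/ml, in three tubes shaken at 37°C. I'll subculture 1:100 daily over three days and titre filtrates before each subculture and at the close. My controls will be a proven host, phage without cells, and cells without phage.

After two hundredfold dilutions, unreplicated phage should be near 1 PFU/ml and undetectable in a spot. If the controls behave, titres persisting far above that identify additional hosts in liquid, which I'll list separately. Any delayed or isolated rise gets repeated from stock in case I selected a mutant.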